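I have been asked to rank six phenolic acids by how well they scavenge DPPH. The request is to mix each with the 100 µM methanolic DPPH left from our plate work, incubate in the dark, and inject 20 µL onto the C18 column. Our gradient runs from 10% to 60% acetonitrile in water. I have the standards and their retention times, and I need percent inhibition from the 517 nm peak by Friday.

A rushed table would credit my acids with scavenging that the separation did. Water-rich gradients convert DPPH to reduced DPPH-H during the run and can erase the radical peak even at 1 mM. At 100 µM, I may have no control peak to divide by.

So I will first inject DPPH alone at 0.5, 1, 1.5, 2, 2.5 and 3 mM, with my exact gradient and injection volume and no acid in the eluent. I will divide the radical area at 517 nm by the area of the earlier DPPH-H peak at 330 nm, then plot that ratio against concentration. I need to work above where it levels off, provided the detector is not saturating. My starting guess is 2.5 mM, but that figure rests on one column, so my own plot decides.

If it holds, I will mix five volumes of 3 mM DPPH with one of 3 mM standard, diluting the strong scavengers further. Inhibition is then 100 × (control area − sample area)/control area. Flavone, which is inactive, should leave the radical peak unchanged.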